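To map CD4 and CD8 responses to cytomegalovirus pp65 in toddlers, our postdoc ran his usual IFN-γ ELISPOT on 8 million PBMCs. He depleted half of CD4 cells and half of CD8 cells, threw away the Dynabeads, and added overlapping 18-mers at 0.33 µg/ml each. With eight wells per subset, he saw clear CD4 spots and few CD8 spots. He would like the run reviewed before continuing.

The same blood could fill sixteen wells per subset. He should use only anti-CD8 beads, suspend the bound and unbound fractions in 1.6 ml each, and dispense 100 µl per well. CD8 cells plated with their beads roughly match CD4-depleted PBMCs without extra presenting cells.

They need 3.3 µg/ml of each 18-mer, however, and his dose can hide real CD8 responses. The CD4 cells should remain unbound at 0.33 µg/ml, since limited evidence suggests that either bead capture or the high dose leaves only about a third of their spots. A pilot with known responders should confirm these conditions.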